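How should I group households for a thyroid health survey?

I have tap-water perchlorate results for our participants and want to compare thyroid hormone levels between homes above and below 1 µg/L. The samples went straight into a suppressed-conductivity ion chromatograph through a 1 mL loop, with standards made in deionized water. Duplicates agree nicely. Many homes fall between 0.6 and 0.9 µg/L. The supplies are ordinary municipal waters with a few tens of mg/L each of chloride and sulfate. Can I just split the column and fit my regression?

Best answer: Hold off on the split, because many of your "below" homes may belong above it. With a loop that large, everyday chloride and sulfate produce a tail on which perchlorate integrates poorly. Near 1 µg/L you may lose a third to a half, and proportionally more as concentration falls or injection volume rises. Duplicates and deionized-water checks cannot expose this.

Group the supplies by their major anions. For each type, have the lab add 1 µg/L, and separately 5 µg/L, to a comparable perchlorate-free water and run it with the original loop. Divide each response by that of the same concentration in deionized water to get recovery. Reports from different labs are mixed, so this check tells you whether you have the problem at all.

Next, calculate estimated concentration = reading / recovery. Use the low spike for your borderline homes, since the high one understates their loss. Should recovery be 0.65, every reading above 0.65 µg/L becomes a probable exceedance.

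Confirm those homes by mass spectrometry or matrix-matched standards before fitting. Otherwise, misclassified exposure could blur a real association.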